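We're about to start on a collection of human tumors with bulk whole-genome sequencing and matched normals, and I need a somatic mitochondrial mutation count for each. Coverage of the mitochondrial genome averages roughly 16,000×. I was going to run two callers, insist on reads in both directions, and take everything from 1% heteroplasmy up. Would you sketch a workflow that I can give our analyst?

I would change one thing, which is to count above 5%. Your coverage puts about 160 reads behind a 1% variant, but going that low can still admit a surplus of T>G substitutions that passes both callers, the normal comparison and the strand rule. We don't know for certain that they are errors, but your totals could end up too high by an amount you can't estimate.

Here is the workflow for your analyst.

1. Generate one call set with Mutect2 in mitochondrial mode and another with a tumor-normal caller built on SAMtools mpileup. Keep their intersection.

2. Mask positions 513–525 and 3105–3109.

3. Demand a minimum of two mutant reads per strand in the tumor, and a mutant read fraction below 1% in the normal.

4. Count the variants whose tumor fraction is greater than 5%. Save those at 1–5% in a separate file.

5. Plot the counted variants by substitution type and strand, treating the control region separately. Expect C>T on the heavy strand and T>C on the light strand to predominate, with the bias running the other way in the control region.

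6. If you would like a lower threshold, make the same plot from the saved file. When the plots match, go lower and verify key calls in an independently prepared library. When the saved calls show additional T>G or lose the strand bias, keep 5%. Keep it also if this comparison can't be done.

If low-level mutations later become a project of their own, validate them in independent, error-corrected libraries before you interpret them. The 5% rule removes real mutations along with the questionable ones, so avoid using these totals to argue that low-level mutations are uncommon.

For the present job, deliver the number from step 4 and report it as somatic mitochondrial mutations above 5% heteroplasmy.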